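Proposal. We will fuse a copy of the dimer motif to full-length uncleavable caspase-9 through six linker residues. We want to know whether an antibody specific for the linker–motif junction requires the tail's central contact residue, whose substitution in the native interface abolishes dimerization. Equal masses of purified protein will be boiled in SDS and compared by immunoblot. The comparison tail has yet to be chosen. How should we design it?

Review. The natural choice is a single substitution, and such small changes often leave some function that high local concentration can magnify. In activity assays, a point-mutant tail can still block caspase-9 completely, probably by binding the intact interface, and strongly dimerizing forms may retain it all the better. A scramble is the safer control for those assays.

That problem can affect an answer only when the readout depends on folded enzyme. Your tail may well cap the protein in the tube, but boiling in SDS ends that interaction before the antibody arrives. Your question also concerns one residue, which a single substitution isolates. Make the point-mutant tail, load it beside an equal mass of native-tail protein, and compare the bands.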